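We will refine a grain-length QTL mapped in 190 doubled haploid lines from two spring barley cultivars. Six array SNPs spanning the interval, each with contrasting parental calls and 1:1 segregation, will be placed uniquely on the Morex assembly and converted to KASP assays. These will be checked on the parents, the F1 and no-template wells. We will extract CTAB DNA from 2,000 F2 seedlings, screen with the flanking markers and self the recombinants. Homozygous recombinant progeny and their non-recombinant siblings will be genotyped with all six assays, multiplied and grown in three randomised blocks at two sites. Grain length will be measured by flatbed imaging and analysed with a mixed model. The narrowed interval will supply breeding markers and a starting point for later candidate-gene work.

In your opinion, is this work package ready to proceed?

The resource that could run short here is recombination, so I'll count that first. Two thousand F2 seedlings represent 4,000 gametes, about twenty times the number behind the original map. If the interval spans roughly 5 to 10 cM, I expect around 200 to 400 crossovers within it, and even 1 cM would give about forty. Six markers define five segments, so each should usually contain several to dozens of breakpoints. Marker spacing will probably limit resolution before population size does, which is acceptable for breeding markers and a starting interval.

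Barley recombines very little around its centromeres, where a short genetic interval can cover a hundred megabases or more. That would hamper gene identification, but nothing stated places this QTL there, and cloning is not the promised outcome. Tightly linked markers would remain useful for selection.

Could genotyping errors swamp the real recombinants? A rough miscall rate of 0.5% at each flank would produce about twenty false ones, usually a small minority, and retyping the progeny with all six assays would expose them before field trials. Amplification of paralogues is also unlikely to mislead, given unique placement and 1:1 segregation. The doubled haploids could not show whether heterozygotes cluster separately, but the F1 check covers that.

Next I compare the likely effect with the noise. A QTL detected in 190 lines might separate homozygotes by roughly a few tenths of a millimetre, while averaging scanned grains should give plot means precise to a few hundredths. Field variation and segregating background loci will matter more, but six plots per line, sibling comparisons and multiple independent recombinants per segment should contain both. A single plant would supply too little seed for those plots, and the multiplication step deals with that.

I consider the package ready and would go ahead as planned. I am fairly confident it will narrow the interval and deliver usable markers, with a remaining risk that the region stays physically large.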